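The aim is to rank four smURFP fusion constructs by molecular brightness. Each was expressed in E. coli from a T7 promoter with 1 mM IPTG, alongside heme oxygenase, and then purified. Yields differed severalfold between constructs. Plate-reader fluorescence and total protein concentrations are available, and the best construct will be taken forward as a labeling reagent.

Each construct will first be re-expressed at both the current IPTG concentration and a tenfold lower one, and its biliverdin occupancy measured. Heavy expression probably outstrips the pigment supply and can leave most chains empty. Ranking by fluorescence per unit protein could therefore reward a construct merely for expressing poorly, and assuming one chromophore per dimer would hide the error.

Occupancy will come from denaturing LC-MS of the intact chains. Spectra spanning both the apo form and the holo form, about 583 Da heavier, will be combined and deconvoluted. Taking their ionization as similar, we will compute f = holo/(apo + holo). Molecular brightness will be compared as fluorescence divided by the product of f and molar chain concentration, with occupancy and yield reported separately.

Evidence for the induction effect comes from arabinose-driven expression, so its size here is unknown. If lowering IPTG changes neither yield nor f, we will titrate further. The chosen construct's best-loaded preparation will receive a tenfold molar excess of biliverdin, then be repurified and checked for a smaller apo peak.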